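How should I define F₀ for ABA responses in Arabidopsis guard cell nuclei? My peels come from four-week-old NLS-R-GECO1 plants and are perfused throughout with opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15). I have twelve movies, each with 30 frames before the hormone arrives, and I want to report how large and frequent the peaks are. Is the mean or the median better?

**Best answer:** Use the mean, but change what the cells are sitting in first. Your 30 frames may not represent rest, because that trace of CaCl₂ can produce nuclear peaks big enough to pass for ABA responses, even at high KCl. Your frequencies may then be too high and your amplitudes too low, since the activity raises F₀. A median cannot remove background peaks that continue during treatment.

I would record again. After three hours of opening in light in your current buffer, perfuse with only 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. EGTA is unnecessary. Without a long wait, collect 30 frames ten seconds apart, then give ABA in the same solution for 45 minutes. Test the sensor afterward with 100 mM CaCl₂ for five minutes. Now calculate (F − F₀)/F₀ and score rises and falls of 0.5 or more, if your noise permits.

The effect is documented for just one nuclear sensor, so run full-length mock treatments in both solutions yourself, and make sure ABA responses survive the omission.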